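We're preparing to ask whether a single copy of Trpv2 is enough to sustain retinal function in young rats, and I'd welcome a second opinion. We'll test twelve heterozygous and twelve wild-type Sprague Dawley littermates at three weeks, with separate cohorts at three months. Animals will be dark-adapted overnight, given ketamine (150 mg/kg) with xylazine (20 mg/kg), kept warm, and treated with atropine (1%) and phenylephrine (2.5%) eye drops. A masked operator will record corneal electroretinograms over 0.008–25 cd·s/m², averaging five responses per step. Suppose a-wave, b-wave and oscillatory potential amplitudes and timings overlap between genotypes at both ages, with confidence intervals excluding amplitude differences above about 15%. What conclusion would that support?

I picture myself as one of these rats. Overnight in darkness, my rods regenerate their pigment, and provided I am moved and prepared under dim red light, I reach the recording platform fully sensitive. My eyes have been open for about a week at the first age, so my retina is immature but responsive, as are those of my littermates.

Then the anaesthetic takes hold. Ketamine at 150 mg/kg with xylazine at 20 mg/kg is heavy for a rat, roughly twice a common regimen, and my breathing may slow. Warmth protects my response timing, but not my oxygen supply. To conceal a genotype difference, however, depression would have to flatten the responses or preferentially affect wild types. Robust, intensity-graded b-waves and oscillatory potentials would argue against the former, and there is little reason to expect the latter. I would review the dose with the vet, particularly for weanlings, mainly for the animals' safety.

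Next the drops reach my iris. Could my genotype leave me with a different pupil and hide a deficit? Atropine blocks my sphincter while phenylephrine drives my dilator, so either genotype should dilate almost fully. Even a 10% diameter difference changes admitted light by only about 0.08 log units, against a flash range of 3.5 log units, and my albino iris leaks light anyway. That would barely alter my near-saturated responses, so it could not plausibly cancel a real deficit across the whole series. When the flashes arrive, I am still presenting the dark-adapted retina you meant to test.

I would conclude that one Trpv2 copy is sufficient to sustain dark-adapted, full-field retinal responses at three weeks and three months, with any amplitude deficit no greater than about 15%. That supports preserved photoreceptor, bipolar and inner retinal contributions to the electroretinogram. It does not show that TRPV2 is dispensable, or establish normal vascular regulation, isolated cone function or function in older or stressed animals.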